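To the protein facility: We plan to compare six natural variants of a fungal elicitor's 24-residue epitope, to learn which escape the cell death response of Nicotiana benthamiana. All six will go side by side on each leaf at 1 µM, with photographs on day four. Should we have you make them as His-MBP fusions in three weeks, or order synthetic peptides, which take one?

Reply: Variation between leaves is the usual worry, but putting every variant on every leaf takes care of it. More important is that you will read a fragment's failure as a property of its sequence. A short piece of protein can also fail because of the form in which it is delivered, possibly through poor stability or a different shape.

In one fungal elicitor family, free peptides can trigger reactive oxygen species (ROS) without visible death, although the corresponding fusions kill at 1 µM. If yours behaves similarly, a variant that the plant recognises perfectly well could be listed as escaping.

We would therefore make the fusions, purify them on nickel resin and leave the maltose-binding protein (MBP) attached. Check with a dilution series that 1 µM is well above the full-length protein's half-maximal dose. Put identically purified MBP and the full-length fusion on each leaf, and score days two to five in three independent experiments. Order your reference variant as a peptide too, to learn whether format matters. Call a variant nonlethal at that dose only if its fusion is intact by mass and repeatedly resembles MBP while the full-length control kills.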